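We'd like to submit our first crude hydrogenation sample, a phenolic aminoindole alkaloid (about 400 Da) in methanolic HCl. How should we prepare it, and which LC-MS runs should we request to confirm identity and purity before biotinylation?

Submit a freshly diluted, catalyst-free aliquot for reversed-phase LC-MS with positive electrospray and diode-array detection, and ask for a full-length gradient, since quick runs can hide closely related impurities.

Filter a little solution through 0.2 µm PTFE, keeping the spent catalyst wet afterwards because it can ignite. Remove the methanol and excess HCl under nitrogen without heating. Redissolve at about 0.1 mg/mL in 90:10 water/acetonitrile with 0.1% formic acid, adding more organic solvent if it is cloudy. Use an amber vial and run it the same day, without neutralizing, as phenolic anilines oxidize readily as free bases.

Give the facility the expected formula and request these runs:

- For purity, use C18 with 5 to 95% acetonitrile and 0.1% formic acid over 15 to 20 minutes. Inject 1 to 5 µL, scan m/z 100 to 1000, and integrate at 220, 254 and 280 nm.
- For comparison, run a blank and the starting material by the same method.
- For identity, get an accurate mass within 5 ppm, usually on a further tenfold to hundredfold dilution.

Assuming you reduced a nitro group, the product should be 30 Da below the precursor, and may also appear doubly charged. Have them search for these species relative to the product:

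- Peaks at +16, +14 or +30 suggest hydroxylamine, nitroso or remaining nitro compound, and usually call for further reduction.
- A 3:1 pair at +34 and +36 indicates chlorination, possibly on the phenol ring, which can occur in HCl despite the reducing conditions. Check in positive mode, since a chloride adduct mimics it in negative mode. If it is present, use acetic acid in place of HCl next time.
- A separate peak at +2 suggests over-reduction, while masses near double suggest azo or azoxy dimers.

If the product tails or elutes at the solvent front, try 0.05% TFA, accepting some loss of MS signal.

I'd biotinylate at about 95% UV purity with a consistent proton NMR, and otherwise purify by preparative HPLC, since other anilines will be labelled too. LC-MS won't tell you the HCl content, so allow enough base for a possible dihydrochloride.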